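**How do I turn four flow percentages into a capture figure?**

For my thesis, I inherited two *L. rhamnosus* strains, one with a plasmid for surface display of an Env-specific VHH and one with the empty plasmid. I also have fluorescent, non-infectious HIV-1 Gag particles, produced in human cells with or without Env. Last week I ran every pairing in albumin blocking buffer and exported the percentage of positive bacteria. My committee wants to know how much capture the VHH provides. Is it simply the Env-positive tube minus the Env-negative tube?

**Accepted answer**

That calculation assumes both particles are equally sticky apart from the VHH, and they may not be. Env-negative particles can bind lactobacilli several times more than Env-positive ones do when no binder is present. They carry human glycoproteins from the producer cells, which probably latch onto bacterial lectins regardless of albumin. You could be subtracting far too much. Compare your two empty-plasmid tubes to see whether this is happening.

I would repeat the experiment with a competing sugar.

1. Dissolve 485 mg of methyl-α-D-mannopyranoside in PBS with 2% BSA to make 50 mL. This gives 50 mM, and having it present during binding matters most.
2. Adjust the stocks to equal p24 content.
3. Set up your four pairings in this buffer and again in sugar-free buffer, with 3 × 10⁷ washed cells each.
4. Keeping total volume constant, test 2.5–20 µL of concentrated particles, and pick the amount that lifts capture furthest above both kinds of control.
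5. Leave the tubes at 4°C for 4–5 hours. Other timings might work equally well.
6. Wash, fix with 4% formaldehyde, and count fluorescent bacteria. I suggest washing twice with 1 mL of cold binding buffer, though that detail is untested.
7. Stain another aliquot for the display tag. Well under half the cells may display the VHH despite selection, so modest percentages are normal.

Success means that Env-negative binding shrinks to around a fifth and looks similar on both strains, while Env-positive binding to the VHH strain holds steady. The evidence behind this is slim, so trust your own paired tubes. Adjust the sugar concentration if background lingers, and remember that some strains may need a different competitor.

Give your committee all four numbers, plus **capture = VHH strain − empty-plasmid strain**, both with Env-positive particles. Sugar does not eliminate that second term and can increase it a little.

Skip the sugar if your VHH recognizes mannose, or if you later want total capture including natural adhesion.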